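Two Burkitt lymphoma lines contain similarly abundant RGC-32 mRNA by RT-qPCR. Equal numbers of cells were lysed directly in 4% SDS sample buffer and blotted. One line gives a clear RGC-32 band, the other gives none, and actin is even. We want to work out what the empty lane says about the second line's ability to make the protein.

The empty lane rests on a single extraction condition. Consider how a band arises:

Signal ∝ cells loaded × target per cell × fraction recovered × detection efficiency.

Actin checks the first factor. Reading signal as abundance also requires good recovery, which even 4% SDS does not guarantee. A small amount multiplied by partial recovery can fall below the detection threshold and look like zero.

To separate these factors, vary extraction alone. Halve each culture and lyse equal pellets in sample buffer with and without 300 mM NaCl. Sonicate and heat identically, then compare equal cell equivalents on one unsaturated blot, normalized to actin. Both halves began with the same protein content, so a reproducible gain means the original buffer underreported it. Salt can strengthen the positive line too, turning absent versus present into low versus high.

If a band emerges, verify it by knockdown and use salt throughout before studying synthesis or decay. Support for this remedy is qualitative and limited to RGC-32. If nothing changes, keep your buffer and report the protein as undetectable under these conditions.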